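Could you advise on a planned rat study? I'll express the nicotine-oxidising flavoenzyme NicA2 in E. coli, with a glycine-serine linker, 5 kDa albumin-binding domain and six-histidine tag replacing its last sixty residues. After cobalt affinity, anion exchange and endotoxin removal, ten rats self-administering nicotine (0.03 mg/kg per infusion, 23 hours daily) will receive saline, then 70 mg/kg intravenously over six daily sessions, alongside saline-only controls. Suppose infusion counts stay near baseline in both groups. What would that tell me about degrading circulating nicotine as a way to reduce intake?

Unchanged intake is only informative if the injected protein actually removes nicotine, so the construct is the place to start. An albumin-binding domain could disturb folding or obstruct the active site, but a small domain on a flexible linker is usually tolerated when added to an intact enzyme. Here, though, it replaces the last sixty residues, and those are part of the catalytic core.

NicA2 is about 480 residues long and belongs to the monoamine oxidase structural family. In this fold, the C-terminal stretch completes the FAD-binding domain and helps form the substrate pocket beside the flavin. Your deletion would remove that stretch, including Asn462 in the active site. The dispensable region is at the other end, where roughly the first fifty residues include an export signal. Your protein will very probably fail to fold or retain FAD, and any soluble material could still purify through its histidine tag while being inactive. Giving 70 mg/kg would not compensate for that.

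I would keep the native C-terminus, attach the linker, binding domain and tag after it, and make any truncation at the N-terminus. Before dosing, check for the yellow colour and absorbance near 450 nm of bound flavin, and compare nicotine turnover with unmodified NicA2, including in the presence of albumin. Then confirm in a few rats that blood and brain nicotine fall substantially. With an active enzyme, partial removal could even increase infusions as rats compensate, so you need those concentrations to interpret the behaviour.

As designed, infusion counts near baseline would tell you essentially nothing about whether degrading circulating nicotine reduces intake. The most likely explanation would be that the rats received an inactive protein and their nicotine exposure never changed.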